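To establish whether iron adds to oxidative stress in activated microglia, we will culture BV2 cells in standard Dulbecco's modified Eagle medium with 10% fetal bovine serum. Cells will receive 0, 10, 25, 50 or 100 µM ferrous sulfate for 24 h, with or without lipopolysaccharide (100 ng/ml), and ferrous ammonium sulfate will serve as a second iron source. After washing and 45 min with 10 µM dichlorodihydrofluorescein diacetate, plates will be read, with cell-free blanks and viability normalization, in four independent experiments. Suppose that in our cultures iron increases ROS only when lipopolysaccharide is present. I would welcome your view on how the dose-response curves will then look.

The shape of the curves depends first on whether iron is the active part of each addition. Both salts supply sulfate, so their agreement would not by itself exclude an anion effect. Standard DMEM, however, already contains about 0.8 mM sulfate. The top dose adds 0.1 mM as ferrous sulfate or 0.2 mM as ferrous ammonium sulfate, a rise of roughly 12–25% in an ion that is essentially redox-inert here. Cells would need an implausible sensitivity to sulfate for this to generate a dose response.

Delivery is a second consideration. Ferrous iron oxidises quickly in neutral, aerated medium, and some will bind serum components or form ferric aggregates. Available iron may therefore rise less than proportionally with dose. This could flatten the upper curve, but it should affect both freshly prepared salts similarly.

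Finally, intracellular iron helps peroxide oxidise the probe. This can contribute substantially to the signal, so fluorescence should be read as oxidant activity and not as a rate of peroxide production. Iron-catalysed oxidation is itself part of the oxidative stress in question, however, and it predicts the same direction of response.

Under the stated supposition, the curve without lipopolysaccharide will stay approximately flat near the untreated baseline from 0 to 100 µM. The curve with lipopolysaccharide will probably start higher, because activation itself generates oxidants, and climb with iron dose, perhaps levelling off towards 50–100 µM. The gap will therefore widen with dose, appearing as an iron-by-lipopolysaccharide interaction. The two salts should give nearly overlapping curves at equal iron concentrations. The exact threshold and plateau cannot be predicted, but this pattern would support iron adding to oxidative stress in activated BV2 cells.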